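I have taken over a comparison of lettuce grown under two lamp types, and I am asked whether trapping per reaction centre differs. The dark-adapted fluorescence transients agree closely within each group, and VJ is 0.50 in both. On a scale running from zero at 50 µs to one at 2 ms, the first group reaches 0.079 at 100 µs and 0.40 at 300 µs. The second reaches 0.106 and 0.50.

I would distrust the standard comparison if the lamps had left the groups with unequal PSII connectivity, which biases their initial slopes differently. The early readings settle that. Unconnected units would reach WE = 1 − (1 − W300)^(1/5) at 100 µs, or 0.097 and 0.129. With my observed 100 µs values as W, the curvature C = (WE − W)/[VJ × W × (1 − WE)] is about 0.5 for both.

Applying 1 + C would only rescale both groups equally. I will test the usual TR/RC values and report their relative difference.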